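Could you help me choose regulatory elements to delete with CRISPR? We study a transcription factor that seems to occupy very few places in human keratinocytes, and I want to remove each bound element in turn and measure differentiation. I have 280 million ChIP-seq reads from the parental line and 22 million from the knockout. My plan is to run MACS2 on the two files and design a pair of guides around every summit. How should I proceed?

Settle the site list before designing guides. With ChIP thirteen times deeper than control, using every read could hide half your elements, because MACS2's scaling is not equivalent to subsampling.

Draw five random tenths (`samtools view -b -s 1.1`, then `2.1`, and so on) and call each against the knockout at q = 0.05. To test completeness, repeat with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. Keep peaks consistently passing pairwise irreproducible discovery rate analysis at 0.01.

Evidence is limited, so compare a full-library call. Design guides against stable sites confirmed by ChIP-qPCR.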